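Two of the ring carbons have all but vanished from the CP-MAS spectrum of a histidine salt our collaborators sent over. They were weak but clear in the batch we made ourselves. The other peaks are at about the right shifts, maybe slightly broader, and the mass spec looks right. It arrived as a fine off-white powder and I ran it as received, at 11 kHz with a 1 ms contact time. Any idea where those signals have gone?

My best bet is that they sent a different solid form, with a different hydration or protonation state, in which the imidazole rings move or exchange protons. Motion near the spinning or decoupling frequency can broaden ring carbons into the baseline while largely sparing the others. Mass spec wouldn't distinguish these forms.

First, run your own batch with identical settings, because the next likeliest cause is marginal CP or decoupling. The match is narrow at 11 kHz, and a little drift can lose peaks that were already weak. If yours has faded too, retune and reoptimise on glycine with a 70 to 100% ramp and 80 to 100 kHz SPINAL-64, within your probe's limits. Set the recycle delay to about 1.3 times each batch's proton T1.

If yours looks normal, try theirs with contact times of 0.1, 0.5, 3 and 5 ms. Recovery at short times suggests fast relaxation during the spin lock, consistent with motion. Recovery at long times means slow transfer, as expected for the nonprotonated ring carbon. If neither helps, cool by 40 to 60 °C in steps. Peaks that return are good evidence for dynamics, though they may broaden further before sharpening.

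The third possibility is a paramagnetic contaminant such as copper, which binds imidazole. It would take more than a trace to erase those peaks, so pursue this if the proton T1 is drastically shorter and cooling doesn't help. EPR or ICP will check it, and treating a neutral solution with chelating resin before remaking the salt should remove it.

Compare powder diffraction patterns, check water content by TGA, and ask about their counterion and drying method, especially freeze-drying. If the form differs or is poorly crystalline, recrystallise a portion by your own procedure, keeping the rest as received. Should the peaks still be missing, solution NMR in D2O will show whether the ring is intact throughout the bulk.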